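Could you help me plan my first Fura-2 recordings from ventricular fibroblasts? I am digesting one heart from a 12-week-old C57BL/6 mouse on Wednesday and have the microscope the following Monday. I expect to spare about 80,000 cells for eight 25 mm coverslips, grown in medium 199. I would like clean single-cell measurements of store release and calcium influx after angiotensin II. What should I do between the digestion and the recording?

Most people would spread each aliquot over the whole coverslip to get nicely separated cells. For you, that means about 20 cells/mm². By Monday, such cells tend to be myofibroblast-like, with reduced release and possibly no measurable influx. Aim above roughly 300 cells/mm² by shrinking the area they land on.

1. On Wednesday, put the non-myocyte fraction in a 25 cm² flask with 10% serum. Change the medium two hours later to clear unattached material.
2. On Thursday, after 24 hours, trypsinize for about three minutes, wash, count, and resuspend at 1,000 cells/µL. Your 80,000 cells will occupy 80 µL.
3. Set 10 µL in the middle of each dry coverslip and do not spread it. This step matters most. Density is attached cells divided by πd²/4, so a 6 mm drop gives about 350 cells/mm² if all attach. Go no wider.
4. Incubate for one to two hours with enough humidity to prevent drying, then gently add 1–2 mL of medium.
5. On Sunday, at least 24 hours before recording, replace the serum with 0.01% bovine serum albumin.
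6. On Monday, use one coverslip to count nuclei per area and stain for α-smooth muscle actin (α-SMA). The patch should be largely negative.
7. Load the others and choose fields well inside the patch. Small regions within individual cells will give you single-cell traces even where neighbors touch.
8. Apply 100 nM angiotensin II in Ca²⁺-free solution and look for a brief peak. Restore 2 mM Ca²⁺ and look for a smaller, sustained rise.

If that second rise is absent, examine density and α-SMA before changing reagents. The 300 figure is a working target with little evidence behind it, so a density series may be needed. Keep density and culture age alike in any later comparisons.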